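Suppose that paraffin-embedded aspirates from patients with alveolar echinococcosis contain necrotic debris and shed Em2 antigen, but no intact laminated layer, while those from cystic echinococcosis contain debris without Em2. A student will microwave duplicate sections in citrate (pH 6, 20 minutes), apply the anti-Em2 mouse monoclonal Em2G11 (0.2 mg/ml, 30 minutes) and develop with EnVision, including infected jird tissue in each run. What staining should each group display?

We can start with what the antibody needs, which is its epitope. Em2G11 recognises a carbohydrate epitope on a mucin-type antigen of the Echinococcus multilocularis laminated layer. Shed fragments carry that epitope, so we don't need an intact layer. Could processing destroy it or wash it out? Such carbohydrates generally tolerate paraffin embedding and heating at pH 6, and particles caught in fixed debris should stay put. We would need nearly complete loss to turn a sample negative, which is unlikely.

The more serious question is whether necrotic debris could stain by itself. It can hold antibody nonspecifically, and blood or neutrophils can contribute peroxidase activity. The antibody concentration is also fairly high. To mislead us, though, this background would have to form distinct, strongly coloured particles despite washing and EnVision's standard peroxidase block. The polymer system avoids endogenous biotin, so a faint, diffuse tint is more plausible than convincing particles. The cystic aspirates also give us a useful check, because they contain debris without the antigen, and general stickiness should appear in both groups. An isotype control at the same concentration would resolve any doubtful deposit.

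We should therefore expect the alveolar echinococcosis aspirates to be positive, with granules and small irregular particles scattered through the necrotic material, brown if the chromogen is DAB or red if it is AEC. Staining may be patchy, and there will be no continuous laminated bands. The cystic echinococcosis aspirates should be negative, showing only counterstain and at most a faint background. The infected jird tissue should show strong staining of the laminated layer around the parasite vesicles, confirming that each run worked.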